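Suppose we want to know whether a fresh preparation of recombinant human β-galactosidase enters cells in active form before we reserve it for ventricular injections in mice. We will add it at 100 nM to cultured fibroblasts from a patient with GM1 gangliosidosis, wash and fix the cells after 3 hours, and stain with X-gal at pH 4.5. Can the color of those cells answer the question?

Start with the source of the color. Active β-galactosidase cleaves X-gal, and the released product oxidizes to an insoluble blue deposit. Patient fibroblasts have little activity of their own, so extra blue in washed, treated cells reflects supplied enzyme.

A cell can stain only if enough active enzyme has reached it by fixation. It follows that a blank cell says little about delivery unless enough time has been allowed.

That condition matters in GLB1 knockout mice given one 100 μg ventricular dose. Judging from unquantified images, hippocampal neurons on the injected side stain at 48 hours but not at 3 or 24, so an early harvest can make a good injection look unsuccessful.

Here, however, the cells are cultured fibroblasts bathed directly in 100 nM enzyme, and these stain after 3 hours. The time allowed is sufficient, and the remaining steps follow from ordinary controls.

1. Residual activity could contribute color, so plate untreated patient cells beside the treated wells at the same density.
2. Faulty stain could leave every well blank, so include normal fibroblasts.
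3. Enzyme left in the medium could also cleave substrate, so wash thoroughly after the 3-hour exposure.
4. Heavy fixation reduces activity, so fix all wells briefly and equally, then rinse.
5. The enzyme works best in acid, and color builds during development, so stain all wells at pH 4.5 for the same length of time.
6. Lighting affects apparent intensity, so photograph them with identical settings.

If normal cells are blank, repeat the stain. If they are blue but treated patient cells resemble untreated ones, investigate the preparation and its addition to the wells. If treated cells are clearly bluer inside than untreated cells, conclude that fibroblasts take up active enzyme from this preparation. Go ahead with the 3-hour exposure.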